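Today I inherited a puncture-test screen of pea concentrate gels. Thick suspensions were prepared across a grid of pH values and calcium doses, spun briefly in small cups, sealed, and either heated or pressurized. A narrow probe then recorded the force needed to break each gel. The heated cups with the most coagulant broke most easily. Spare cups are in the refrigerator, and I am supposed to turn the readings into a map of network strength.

Puncture involves fracture, so a hidden cavity could lower my readings just as it would in compression. Calcium or acid may have gelled these mixtures enough to retain air during spinning. Heating would coarsen that air, while pressure would shrink it.

Before mapping anything, I will section and photograph spares from each treatment and measure their storage modulus at small strain. Where force falls but modulus holds and cavities grow, I will mark suspected defects. Where both fall without cavities, I can reasonably propose a weaker network.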